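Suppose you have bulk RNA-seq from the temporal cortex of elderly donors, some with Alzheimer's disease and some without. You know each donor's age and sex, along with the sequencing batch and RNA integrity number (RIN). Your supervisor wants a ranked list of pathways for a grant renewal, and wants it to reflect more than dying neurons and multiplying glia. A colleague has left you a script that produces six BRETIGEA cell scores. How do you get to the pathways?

Your pathways inherit whatever went into the gene ranking, so settle the covariates first. All six scores look respectable, because the software returns numbers whether or not the markers agree. But in aged cortex, BRETIGEA's oligodendrocyte progenitor (OPC) markers correlate with each other at only about 0.1, against 0.4 to 0.8 for the other types. Choose different OPC markers and you get a different estimate. Plan on five scores.

Confirm that in two ways. First, compute the median pairwise Pearson correlation across donors among each type's top 100 markers. Second, estimate composition 100 times, each time drawing 50 of the top 500 markers, or 25 of 250 for OPCs, and correlate the runs. Drop a type whose median is near 0.1 and whose runs disagree. That figure is only a guide.

Now fit expression that has had no covariate correction:

`~ diagnosis + batch + RIN + age + sex + neuron + astrocyte + microglia + oligodendrocyte + endothelial`

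Rank genes by the diagnosis statistic and run your enrichment. How far an OPC term would shift the pathways is uncertain, but refitting with it will show you.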